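Injecting double-stranded RNA into HeLa cells is meant to reveal which sensors trigger death. Stimulated separately, the endosomal pathway barely kills. It turns lethal once a cytosolic sensor halts translation and a protective protein runs out. An insult tested by itself can thus seem feeble because a safeguard is still standing.

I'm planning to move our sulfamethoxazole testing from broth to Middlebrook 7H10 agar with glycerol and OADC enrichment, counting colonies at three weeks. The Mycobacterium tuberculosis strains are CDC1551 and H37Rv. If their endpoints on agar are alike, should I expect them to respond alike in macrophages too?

These plates also deliver one insult with the safeguard intact. The drug corresponds to the endosomal signal, the methionine synthase MetE to the protective protein, and vitamin B12, which represses MetE, to the second signal. The agar lacks B12, whereas host cells appear to supply it. In CDC1551, whose MetH synthase is defective, that repression traps folate and greatly increases sulfonamide susceptibility. I therefore suspect that matching plates would conceal greater intracellular sensitivity in CDC1551.

The shift on agar needs checking. I'll pour drug series with no B12, with 1 µM cyanocobalamin, and with B12 plus 1 mM methionine, shielding them from light. Both strains go on all three, and endpoints count only where drug-free plates grow. B12 should lower CDC1551's endpoint while leaving that of MetH-intact H37Rv about the same.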